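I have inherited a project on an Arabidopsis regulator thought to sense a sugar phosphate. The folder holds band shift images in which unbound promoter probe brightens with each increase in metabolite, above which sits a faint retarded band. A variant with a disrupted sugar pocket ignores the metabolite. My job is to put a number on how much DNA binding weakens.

That brightening could also mean the metabolite stops protein and DNA from precipitating together. The pocket variant would be unresponsive either way, so it settles nothing.

I'll quantify unbound probe, retarded band, wells and smear separately, each against the probe-only lane's total, since within-lane percentages conceal lost precipitate. A steady retarded band, with probe returning from wells or missing material, would suggest solubilization.

My number must come from solution titrations of centrifuged samples: Kd with metabolite divided by Kd without. It counts as weakening only if clearly beyond replicate scatter and a nonbinding analogue's effect.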